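Dear student,

A gel lane containing no DNA can glow just where genomic DNA runs. Some fluorescent nucleotide stocks, used to label DNA nicks, carry impurities that migrate to that spot. In a real sample, their light is counted as incorporated label, so damage looks greater and differences between samples look smaller.

People making antibody fragments meet something similar. They want a heavy chain joined to a light chain, but some heavy chains pair with each other. These pairs bind no antigen, yet have about the right size, so a gel counts them as product. In both trades, arriving at the expected place is accepted as proof of identity.

Now to your project.

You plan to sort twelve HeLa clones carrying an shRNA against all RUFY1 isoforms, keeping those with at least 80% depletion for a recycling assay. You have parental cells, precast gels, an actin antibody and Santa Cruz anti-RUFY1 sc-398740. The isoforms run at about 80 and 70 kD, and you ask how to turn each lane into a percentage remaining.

You too would be recognising your target by where it lands. Any other protein that the antibody binds there will be counted, as the dye impurity and the mispaired chains are. Your shRNA won't remove it, so good clones will look poor. If it supplied half the parental signal, 90% depletion would appear as 45%, and you would discard every clone.

With sc-398740 in HeLa, the 70 kD band is indeed non-specific: it persists when RUFY1 is knocked down, although it matches the short isoform's size. The dye impurity has to be removed with a column, but you can simply leave this band unmeasured. Draw your box around the 80 kD band alone, and take background clear of both. Normalise the corrected signal to actin, express it relative to parental cells on the same blot, and record it as the percentage of long isoform remaining, with no claim about total RUFY1.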